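A filter modelled on ordinary cases erases the exceptions that would challenge it.

In bacterial nanopore sequencing, a variant caller labels some real mutations as mixtures of two alleles, for unknown reasons. Its strict mode expects one allele and deletes them, so strains can appear more alike than they are.

In family genetics, analysts seeking a recessive disease gene may demand one variant from each parent. Software sometimes misses a parent's variant beside repetitive DNA, and the true gene vanishes. In both fields, everything left obeys the rule.

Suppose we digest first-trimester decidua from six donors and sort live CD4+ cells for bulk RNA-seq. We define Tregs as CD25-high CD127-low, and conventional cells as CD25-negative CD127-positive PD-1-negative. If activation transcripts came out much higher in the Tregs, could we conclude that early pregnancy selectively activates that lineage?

Our gates are those filters, and the missing variants correspond to cells we never collected. At term, some decidual Tregs carry CD127, and PD-1-high FOXP3-negative cells are probably conventional effectors. Exclude those effectors and we could manufacture the apparent selectivity ourselves.

For early pregnancy this remains a suspicion, and even term findings differ between laboratories. Unlike rejected sequence calls, discarded cells cannot be reopened, so test before sorting. Stain spare aliquots for FOXP3 and Helios alongside the surface markers, and measure purity and recovery for each candidate gate. If the check supports it, sort Tregs as CD25-high CD26-low and conventional cells as CD25-low/intermediate, excluding neither by CD127 or PD-1. Keep CD25/CD127 gating for blood.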